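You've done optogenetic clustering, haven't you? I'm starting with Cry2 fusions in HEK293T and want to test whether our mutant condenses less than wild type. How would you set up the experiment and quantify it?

I haven't worked at a bench, but I'd compare clustering at matched expression, since concentration strongly affects condensation. Make identical mCherry-Cry2 PHR fusions of wild type and mutant, with mCherry-Cry2 alone as the baseline and a FUS IDR fusion as the positive control. Avoid Cry2olig unless wild type barely responds, as its own clustering can mask differences.

Seed on poly-D-lysine-coated glass, transfect about 100 to 300 ng per 24-well-sized well, and image at 37°C the next day. Keep plates in foil and find cells using mCherry, because even transmitted light can activate Cry2. Take a dark baseline, then pulse at 488 nm every five seconds for three to five minutes. Use the lowest power that reliably clusters wild type and keep it fixed. Follow dissolution for 15 to 20 minutes, using a fresh well for each run.

For each cell, plot the fraction of fluorescence in clusters against its mean intensity before activation, excluding saturated cells. A weaker mutant should need higher expression to cluster, and may show a longer lag. Aim for 50 to 100 cells per construct on each of three days, treating days as replicates.

If expression ranges barely overlap, adjust the DNA or sort stable lines. For a proper phase diagram, Corelets give better-defined valency.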